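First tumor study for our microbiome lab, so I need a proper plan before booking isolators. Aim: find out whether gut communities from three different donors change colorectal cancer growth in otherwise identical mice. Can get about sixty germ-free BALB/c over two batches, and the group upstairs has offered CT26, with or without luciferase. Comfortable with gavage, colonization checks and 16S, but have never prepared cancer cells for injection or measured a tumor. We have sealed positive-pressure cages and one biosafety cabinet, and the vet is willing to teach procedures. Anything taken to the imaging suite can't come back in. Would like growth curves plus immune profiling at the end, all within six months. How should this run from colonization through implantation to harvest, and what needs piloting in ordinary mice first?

Use subcutaneous parental CT26 and calipers. Imaging can't give you longitudinal data under your rules, and luciferase can add immunogenicity. Run two batches of thirty, each with ten mice per donor in three or four cages, since cagemates aren't independent replicates.

- In months 1 and 2, finalize approvals, test the cells for mycoplasma and rodent pathogens, and freeze a single bank. With the vet, pilot 100,000 and 500,000 cells in five ordinary BALB/c each. Choose the lowest reliable dose, rehearse sterile cabinet handling, and use these tumors to establish digestion and flow staining.
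- In month 3, colonize the first batch at six to eight weeks old, using one sex and identical frozen donor aliquots for both batches. Allow three weeks, and collect feces before implantation and at harvest. Start batch two about six weeks later, leaving month 6 for its harvest and analysis.
- For implantation, harvest cells at 70 to 80% confluence, wash twice and resuspend in sterile PBS at over 90% viability. Keep them on ice and inject 100 µL into the shaved flank within an hour. Decontaminating between donors is slow, so stagger fresh preparations and balance donor order across them.
- Measure two or three times weekly from day 5, ideally blinded, calculating volume as length times width squared divided by two. Keep sterile calipers for each donor, open one cage at a time, and give the sterilant its full contact time.
- Harvest on one fixed day, usually around day 18 to 21, chosen from the pilot to precede your size and ulceration limits. Weigh tumors and collect draining nodes, spleen and cecal contents. Stain for viability, CD45, CD3, CD4, CD8, FoxP3, CD11b, Ly6G, Ly6C and F4/80, with counting beads.

Analyze log volumes with a mixed model accounting for mouse, cage and batch. Three donors let you compare those particular communities, but won't support conclusions about donor categories such as healthy versus cancer.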